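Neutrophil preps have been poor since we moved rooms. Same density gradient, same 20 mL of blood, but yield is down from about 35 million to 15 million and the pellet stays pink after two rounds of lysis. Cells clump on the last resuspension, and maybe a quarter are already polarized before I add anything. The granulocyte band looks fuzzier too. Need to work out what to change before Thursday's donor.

My best bet is temperature. Density medium is designed for about 18 to 22 °C, and a warmer or colder room shifts the separation, which would explain the fuzzy band, lost yield and red cell carryover. Measure the temperature of the medium itself, and let it and the blood equilibrate to about 20 °C.

If the centrifuge changed too, that is just as suspect. Check that it is set in g rather than rpm, uses balanced swinging buckets, has the brake off and isn't heating or chilling during the run.

The clumping and polarization probably follow from the extra lysis and handling, although endotoxin from a new water supply could contribute. Use fresh endotoxin-free reagents, calcium- and magnesium-free buffer and polypropylene tubes. Keep hypotonic lysis to 30 seconds, wash at about 250 g and resuspend gently. A faintly pink pellet is better than a third lysis.

Before Thursday, run a dummy spin with water and measure its temperature afterwards. On the day, split the blood between the old centrifuge, if available, and the new one, using the same equilibrated medium. If only the new one gives a fuzzy band, blame the centrifuge. If both are sharp but the cells still polarize, suspect the buffers. Keep an immunomagnetic negative selection kit for whole blood as a fallback, since it avoids both gradient and lysis.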